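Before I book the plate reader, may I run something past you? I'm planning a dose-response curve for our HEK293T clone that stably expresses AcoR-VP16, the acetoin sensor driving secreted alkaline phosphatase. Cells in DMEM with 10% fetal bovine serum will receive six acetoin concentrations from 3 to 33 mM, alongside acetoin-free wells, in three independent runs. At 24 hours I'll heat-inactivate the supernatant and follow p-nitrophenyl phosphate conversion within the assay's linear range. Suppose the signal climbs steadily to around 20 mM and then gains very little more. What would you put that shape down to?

The top dose catches my eye, because 33 mM is a lot of any small molecule, and alkaline phosphatase output depends on cells being fit to make and secrete protein. Could the flattening be stress rather than a full response? At most you're adding about 33 mOsm to medium of roughly 330, and acetoin is small and uncharged, so it should equilibrate across membranes and exert little lasting osmotic pull. It won't acidify the medium either, and it is fairly mild, much less reactive than its relative diacetyl. For toxicity to create a plateau, the loss of output would also have to roughly cancel a continuing rise in induction. Substantial toxicity would more likely bend the curve downwards, whereas yours still edges up.

The readout is an unlikely ceiling, since you're measuring rates within the linear range. Heating deals with most of the background phosphatase from serum and cells, and your acetoin-free wells show what remains, together with promoter leak.

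So I'd put the shape down to saturation of the sensor system. Up to about 20 mM, more acetoin means more active AcoR-VP16 driving the promoter, and beyond that the switch is close to fully on. Fit a sigmoidal curve to each run and report the maximal fold induction and apparent EC50, which describes the whole cellular circuit rather than AcoR's binding affinity. Go ahead and book the reader.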